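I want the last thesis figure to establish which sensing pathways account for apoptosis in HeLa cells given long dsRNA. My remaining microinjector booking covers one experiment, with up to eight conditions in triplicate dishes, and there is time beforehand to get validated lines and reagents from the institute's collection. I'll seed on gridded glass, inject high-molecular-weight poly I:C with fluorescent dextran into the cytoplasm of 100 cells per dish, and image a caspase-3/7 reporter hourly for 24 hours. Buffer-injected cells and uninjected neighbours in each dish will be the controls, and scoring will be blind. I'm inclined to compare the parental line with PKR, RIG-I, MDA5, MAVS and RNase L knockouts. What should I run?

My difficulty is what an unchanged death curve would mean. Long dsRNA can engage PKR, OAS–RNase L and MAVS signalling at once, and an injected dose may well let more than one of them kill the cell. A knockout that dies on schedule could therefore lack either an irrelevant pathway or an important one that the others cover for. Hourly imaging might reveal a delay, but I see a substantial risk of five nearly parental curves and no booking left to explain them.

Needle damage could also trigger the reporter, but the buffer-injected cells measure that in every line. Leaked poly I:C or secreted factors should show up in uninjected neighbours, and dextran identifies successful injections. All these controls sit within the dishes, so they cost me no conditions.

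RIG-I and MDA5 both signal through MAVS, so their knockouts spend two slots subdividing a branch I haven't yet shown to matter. Dropping them makes room to ask what else could be involved even if removing the cytosolic branches stopped all death. Rescue would show that they were needed, but would miss any pathway that kills only with their help. Endosomal TLR3 is a candidate, since its adaptor TRIF can engage caspase 8, and translation arrest by PKR could drain the short-lived inhibitors that normally hold that response back. I don't know whether injected RNA reaches endosomes, but nothing in my design excludes it. Uninjected neighbours keep making protein, so they might survive either way.

I'll therefore use the lead time to obtain validated PKR, TRIF, TLR3, MAVS and RNase L knockouts, plus PKR/TRIF and PKR/RNase L/MAVS combinations, and run those seven beside the parent with the planned controls. I'll compare the hourly curves using dishes as replicates. Slower or reduced death without TRIF or TLR3 would implicate endosomal sensing, and a PKR/TRIF double at buffer baseline would support those two pathways jointly driving the apoptosis.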